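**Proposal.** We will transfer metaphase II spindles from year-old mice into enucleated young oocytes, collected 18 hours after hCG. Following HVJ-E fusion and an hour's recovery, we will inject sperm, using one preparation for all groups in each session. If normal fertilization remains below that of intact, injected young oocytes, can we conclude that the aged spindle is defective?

**Review.** Sperm quality is the obvious objection, but your shared preparation answers it. My concern is that one group is extensively handled before the test, since cells can change state in response to preparation alone. Detaching cultured cells with trypsin, for example, switches off a sensor for the signalling protein TC10, so its real inactivators appear ineffective.

In your design, aspiration and fusion can activate the oocytes, probably via calcium entry. Some may leave metaphase during recovery, before receiving sperm. Fertilization would drop, and you would attribute to maternal age a loss that young spindles might suffer too.

Please inject the intact recipients first and move them immediately into 2.5 µM cytochalasin B for 5–10 minutes. Exchange spindles, exposing the donor karyoplast to HVJ-E for 40–60 seconds, and wash thoroughly after fusion. This can preserve fertilization near injection-only levels. As other groups' results are inconsistent, verify it by running both orders with young spindles, then retain young-to-young transfers as the control for the aged ones.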